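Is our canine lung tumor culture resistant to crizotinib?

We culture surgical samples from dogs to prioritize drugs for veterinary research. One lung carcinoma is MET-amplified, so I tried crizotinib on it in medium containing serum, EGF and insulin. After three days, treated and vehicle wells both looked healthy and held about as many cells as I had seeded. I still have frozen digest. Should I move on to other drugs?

Calling this resistance could discard a useful drug, because your controls had no growth to suppress. MET-amplified cells can still need the ligand HGF, which your supplements may not replace.

Replate the digest with 250 ng/mL HGF from the outset, keeping some without. Test vehicle against 500 nM crizotinib for three days, both with and without HGF. Compare log2(final count/starting count) at matching HGF levels, judging resistance only where controls multiply. This rests on sparse mouse evidence, and labs disagree, so check that HGF actually makes your canine cells divide.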